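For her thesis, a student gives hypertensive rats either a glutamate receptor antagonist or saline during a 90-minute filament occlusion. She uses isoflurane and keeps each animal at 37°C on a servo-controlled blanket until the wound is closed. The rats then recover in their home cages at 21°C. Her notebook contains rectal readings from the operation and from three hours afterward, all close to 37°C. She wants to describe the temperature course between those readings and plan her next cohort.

Assume that both groups probably cooled by 2–3°C between readings, and warm and log the next cohort.

**1. What course should she draw?**

She should draw a trough near 34.5°C about 45 minutes after waking, then a return over a few hours. Isoflurane clears quickly, but heat conservation and production recover more slowly, even in saline controls. Joining her two readings would hide this.

**2. Would stroke fever fill in the trough?**

She cannot assume so. Fever can occur with hypothalamic injury, but even warmed rats of this kind may run at only 37–38°C. The dip is inferred from rats without stroke, so she should pilot both sham and stroke animals.

**3. What should she change?**

She should implant loggers sampling every five minutes, record cage-side air temperature, and put cages half over a 37°C mat for about six hours. She should compare individual minima, their timing and time below 36°C, checking absolute values as well. Logging should last 24 hours, with longer warming if needed. Any protection needs confirming at measured normothermia.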